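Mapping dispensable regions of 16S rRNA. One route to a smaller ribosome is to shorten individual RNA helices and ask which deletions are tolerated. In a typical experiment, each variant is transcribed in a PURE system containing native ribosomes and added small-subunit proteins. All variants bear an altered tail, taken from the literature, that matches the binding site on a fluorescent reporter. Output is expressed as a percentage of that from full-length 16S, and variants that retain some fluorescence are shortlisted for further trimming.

Residual fluorescence demonstrates function only if native ribosomes ignore the reporter. Otherwise, even a dead variant appears partly active. The reverse restriction is unnecessary, as variant subunits may translate other messages without spoiling detection.

The published Shine–Dalgarno (SD) pair should therefore be tested first, with the investigator's own leader and ribosomes. Findings differ between laboratories, ranging from no measurable leak to roughly a tenth of normal expression. Assay native and full-length engineered subunits separately on the candidate and a normal reporter, including a blank without 16S. Leak is native candidate output divided by native normal output. Discrimination is engineered candidate output divided by native candidate output.

Where leak is appreciable, one option is to complement both the standard strong SD and the native anti-SD, keeping antiparallel pairing and start-codon spacing. The reporter then resembles the native 16S tail and should bind it poorly. This pair requires bS1 and can reduce leak to background, about 2%, but must pass the same test. Prefer discrimination to brightness, keep native 30S near 0.03 µM, and shortlist only variants that exceed a reaction without 16S template.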